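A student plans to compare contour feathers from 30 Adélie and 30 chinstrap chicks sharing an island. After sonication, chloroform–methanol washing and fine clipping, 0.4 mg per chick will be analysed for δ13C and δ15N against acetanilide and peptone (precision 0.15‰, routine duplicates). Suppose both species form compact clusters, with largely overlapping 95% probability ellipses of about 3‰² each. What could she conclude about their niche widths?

She could conclude that the two species' chicks have similarly narrow isotopic niches, consistent with parents supplying a similarly limited range of prey while the feathers grew.

A roughly circular 95% ellipse of 3‰² implies a standard deviation of about 0.4‰ on each axis. With clusters this tight, could instrument noise be setting their size? A precision of 0.15‰ contributes only about 14% of that variance, equally in both species, so most of the spread is real and a large difference in width would still show. Thirty chicks each is a reasonable sample, and tissue, age class and island are matched. The overlap also places both niches in much the same isotopic space.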